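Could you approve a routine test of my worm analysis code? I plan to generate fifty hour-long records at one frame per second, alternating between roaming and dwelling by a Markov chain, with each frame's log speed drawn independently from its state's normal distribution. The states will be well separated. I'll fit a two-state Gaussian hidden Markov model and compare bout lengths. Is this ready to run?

Your fit prescribes a distribution, and a false prescription pushes error into the estimates, much as wrongly assuming equal shares of two reporter colours undercounts the viral genomes founding an infection. With filmed worms, Gaussian emissions meet outliers that they cannot accommodate, and explain them as switches, fragmenting bouts.

That failure requires more extreme frames than a Gaussian predicts. Your log speeds come from normal distributions by construction, so the fitted model matches the process generating them.

Run it as planned, with Gaussian emissions and transition probabilities estimated in the ordinary way. Match the fitted states to the generating ones by mean speed, then compare their durations, expecting agreement apart from sampling error and occasional misassigned frames.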